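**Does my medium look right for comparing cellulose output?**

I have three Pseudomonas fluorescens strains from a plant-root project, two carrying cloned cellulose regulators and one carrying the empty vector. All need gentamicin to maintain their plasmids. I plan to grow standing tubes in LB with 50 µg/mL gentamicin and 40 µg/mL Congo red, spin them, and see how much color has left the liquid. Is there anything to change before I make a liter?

**Best answer**

Leave the gentamicin out of that bottle. It can precipitate Congo red, and precipitated dye spins down just as cellulose-bound dye does. A matching cell-free tube won't reliably correct this, because less soluble dye remains to measure and cells may change how much precipitates.

Keep selection in your overnights, then pellet and resuspend them in plain LB. Start every strain at OD600 0.05 in dye medium. Alongside them, incubate dye-free cultures and cell-free dye medium, all without gentamicin. Break up the pellicles, spin at 14,000 × g for five minutes, and read the supernatants at 490 nm against LB.

Percent bound is 100 × [1 − (S − B)/C], where S is the sample, B the dye-free culture, and C the cell-free dye medium. Normalize to biomass if growth differs, and check plasmid retention by plating dispersed endpoint cultures with and without gentamicin.

The evidence for precipitation is only qualitative. To check your own medium, incubate and spin it with and without gentamicin, and look for a red pellet or lower absorbance.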